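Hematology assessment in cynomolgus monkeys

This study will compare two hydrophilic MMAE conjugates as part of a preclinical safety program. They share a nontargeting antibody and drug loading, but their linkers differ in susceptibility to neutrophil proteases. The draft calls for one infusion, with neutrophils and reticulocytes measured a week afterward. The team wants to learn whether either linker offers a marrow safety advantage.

Circulating cell counts arise from a balance of production and removal, so one sample gives only a brief view of marrow function. In female Sprague-Dawley rats, one hydrophilic stereoisomer pair on a nontargeting antibody leaves reticulocytes near control a week after dosing. Four weekly 10 mg/kg doses nevertheless deplete marrow far more with the sensitive linker. Whether monkeys behave this way needs checking, and the draft will be extended to do so.

Animals will receive vehicle or conjugate on days 1, 8, 15 and 22, at a dose chosen from monkey tolerability information. We will verify that cleavage differs and that hydrophobicity, plasma binding and antibody exposure are similar. Unconjugated MMAE will also be measured.

Counts will be taken at baseline, on day 5, before dosing on day 8, and on days 23 and 29. Myeloid and erythroid marrow cellularity will be graded on day 29.

Matching first-week counts will not be accepted as evidence of equal safety. The linker decision will rest on the counts and histology after the fourth infusion.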